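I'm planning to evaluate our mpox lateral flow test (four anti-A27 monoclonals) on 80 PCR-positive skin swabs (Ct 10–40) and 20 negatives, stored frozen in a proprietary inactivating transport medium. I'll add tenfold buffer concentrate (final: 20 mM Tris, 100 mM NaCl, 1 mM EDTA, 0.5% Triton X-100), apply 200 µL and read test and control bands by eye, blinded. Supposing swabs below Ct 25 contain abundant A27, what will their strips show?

The word that stops me is "inactivating". Media of that kind are usually made for PCR, and many rely on molar concentrations of guanidinium salts, sometimes with alcohol or strong detergent. They preserve DNA while unfolding proteins, so a good Ct says nothing about whether an immunoassay will work.

Would your buffer rescue it? One part of concentrate to nine of sample leaves the medium at 90% strength, and 200 µL of that goes straight through the conjugate pad and over the antibody lines. Even if your monoclonals recognise linear epitopes on denatured A27, they have to stay folded themselves, and a gold conjugate may also aggregate in that much salt. Abundant antigen can't compensate for either problem.

So if this is a typical denaturing medium, I'd expect absent or very faint test bands even below Ct 25, probably with weak or missing control bands too. Strips without a control band are invalid, and the run would tell you little about clinical sensitivity. Some inactivating media use milder detergents and do suit antigen tests, so the formulation is what decides it.

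Before thawing the hundred swabs, I'd read the safety data sheet and run blank and A27-spiked medium beside the same spike in running buffer. If the medium kills the bands, buffer exchange might recover some signal, but the sounder evaluation would use dry swabs eluted into your buffer, or swabs in a non-denaturing medium.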